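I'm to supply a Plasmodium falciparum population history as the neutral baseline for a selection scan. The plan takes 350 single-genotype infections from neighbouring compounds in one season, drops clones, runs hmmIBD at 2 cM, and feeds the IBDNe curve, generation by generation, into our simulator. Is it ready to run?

Sampling so tightly will probably catch immediate family. A model that translates shared ancestry into history can mistake a few families for a population event, and needn't put that event at their date. Neighbours may carry sibling parasites, which survive clone removal. In simulations, segments younger than 1.5 generations contribute to a dip around 20 generations ago, even with accurate calls. My baseline could inherit a bottleneck that never happened.

Other labs' results are mixed, so I'll check first. I'll simulate a smooth history with our sample size, recombination rate and marker density, save the genealogies, and run IBDNe with and without those young segments, both true and called. Real segments carry no ages, so I'll try pruning relatives at thresholds reaching 25–50% sharing, calibrating this unvalidated proxy in the simulation. The cutoff stays at 2 cM, since 4 would keep the siblings' segments and degrade older estimates. Only the broad trend goes into the baseline.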